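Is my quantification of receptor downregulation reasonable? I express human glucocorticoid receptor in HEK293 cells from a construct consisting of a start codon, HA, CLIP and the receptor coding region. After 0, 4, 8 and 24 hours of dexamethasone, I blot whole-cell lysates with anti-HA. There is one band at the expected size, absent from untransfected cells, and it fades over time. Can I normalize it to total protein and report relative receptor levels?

Yes, anti-HA densitometry is suitable here.

The time to worry about an HA-CLIP fusion is when the tags follow a signal peptide, as on some engineered cell-surface receptors. Those tags travel through the secretory pathway, and anti-HA can fail to recognize the mature, N-glycosylated protein even after denaturation. Measuring the total then calls for anti-SNAP/CLIP and adding up the mature and immature bands.

Your construct goes straight from the start codon into the tags, with no signal peptide, and glucocorticoid receptor lives in the cytosol and nucleus. It never enters the ER lumen, so there is no mature N-glycosylated population to overlook. A tunicamycin lane would have nothing to assign.

Carry on with your plan. Run a lysate dilution series to confirm that both the HA signal and the protein stain are in their linear ranges. Subtract local background, divide each HA band by the total protein in its lane, and express the result relative to time zero. Include vehicle-treated cells at matching times, and repeat with independent cultures to estimate the variation.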